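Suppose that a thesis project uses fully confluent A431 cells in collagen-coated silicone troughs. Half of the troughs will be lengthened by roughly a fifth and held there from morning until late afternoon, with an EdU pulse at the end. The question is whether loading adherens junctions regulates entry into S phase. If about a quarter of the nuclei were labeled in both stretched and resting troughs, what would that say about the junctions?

Equal labeling would show no clear net effect, leaving the junctions' role open. The reason lies in how the count arises.

Lengthening the membrane loads the junctions, and it also activates focal adhesion kinase (FAK), which promotes growth. The EdU fraction reflects everything that stretch does. Define R as the stretched fraction divided by the matched resting fraction. In a simple illustrative model, R = J × F, where J is the junctional factor and F is the FAK factor. R can equal one when neither acts, or when J is below one and F compensates.

Separating these cases requires bringing F toward one. In confluent A431 cells, stretch with FAK inhibited does produce a junction-dependent drop, so compensation by FAK is the probable explanation for the flat untreated response. Outcomes differ across laboratories, so make the comparison in your own cells.

1. Prepare resting and stretched troughs with vehicle, alongside the same pair with 10 µM PF-573228. Dose two hours before stretch and throughout. Treating the resting troughs allows the drug's baseline effect to divide out.
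2. Maintain 20% uniaxial stretch for six hours, then two more with 10 µM EdU.
3. Confirm that FAK Tyr925 phosphorylation rises with stretch and that the inhibitor prevents this.
4. Calculate both values of R. Detached sheets or almost unlabeled resting cultures make them uninterpretable.
5. Compare them. With FAK blocked, a smaller R fits masking, although it need not equal J. Similar values mean that inhibition reveals nothing further.
6. Block FAK a second way, to check that the drug is not simply sensitizing cells to stretch.
7. Repeat the inhibited pair with α-catenin and control knockdowns. Loss of the drop ties it to junctions, whereas persistence after partial knockdown does not exclude them.

Base the thesis's conclusion about junctions on these inhibited comparisons.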